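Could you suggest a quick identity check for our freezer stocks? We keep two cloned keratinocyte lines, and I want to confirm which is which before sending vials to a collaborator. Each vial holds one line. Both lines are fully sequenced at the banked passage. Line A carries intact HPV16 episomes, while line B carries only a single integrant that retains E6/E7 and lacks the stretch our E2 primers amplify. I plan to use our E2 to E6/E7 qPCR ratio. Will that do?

Yes, that will do. The ratio gets into trouble with unknown breakpoints, when a virus may have opened outside the E2 amplicon, or when many intact copies swamp a disrupted one. Uncharacterised cervical samples need amplicons across E1 to L1 for the first reason, and caution at high load for the second. Your only disruption of interest removes the very target you measure, and line B has no intact copies to hide the loss. Further regions would add nothing to the identification.

Extract DNA from each stock and run E2 and E6/E7 in triplicate with their standard curves. Include reference DNA from both lines and a no-template control. Make sure that E6/E7 amplifies well in every sample, so that a failed extraction is not mistaken for absent E2.

Divide E2 copies by E6/E7 copies. Expect a value near 1 for line A and essentially zero for line B. Re-extract anything in between, and check it for contamination.

Label the stocks near 1 as A and those without E2 as B, and send the vials.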